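This method is for deciding whether a resistance gene can serve as a selection marker in a bacterium with few genetic tools. Testing only the gene's namesake antibiotic on agar can make a usable marker look useless. In *Eubacterium limosum*, the β-lactamase gene ampR can fail to protect on ampicillin plates, yet it allows selective growth on carbenicillin at about 15–25 µg/ml. That window is narrow enough for threefold dose steps to skip, and it lies well below the customary 50–100 µg/ml. Why the two drugs behave differently is unknown.

For ampR in this species, test carbenicillin alongside ampicillin from the start. For each drug, find the lowest dose that fully inhibits an unmarked control and the highest that supports the marked strain. One way is to spot 5 µl of each culture on opposite halves of plates containing 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml.

Confirm a dose inside the window with matched, diluted inocula of the marked strain and an empty-vector control, checking that only the marked strain forms colonies. Then plate fresh transformants beside a no-DNA control and verify the plasmid by PCR.

A drug that fails on plates can still work in liquid: ampR can protect *E. limosum* against up to about 5 µg/ml ampicillin in broth. Before relying on this for plasmid maintenance, check that the same dose inhibits an unmarked control in your broth.

The carbenicillin window holds for *E. limosum* ATCC 8486 with plasmid-borne ampR under a strong promoter, grown anoxically on reinforced clostridial agar at 37°C. With another strain, promoter or medium, titrate again. With another species or drug family, include a related drug anyway, since it costs only a few plates.

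If neither drug separates the strains, try another gene. Genes against the same antibiotic are not interchangeable: in *E. limosum*, tet(M) confers tetracycline resistance on agar, whereas tet(L) and tet(W) under the same promoter do not.

Testing a single drug is enough when it already gives clean selection. Otherwise, try a related drug before discarding the gene, and for ampR in *E. limosum*, start with plates containing 20–25 µg/ml carbenicillin.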